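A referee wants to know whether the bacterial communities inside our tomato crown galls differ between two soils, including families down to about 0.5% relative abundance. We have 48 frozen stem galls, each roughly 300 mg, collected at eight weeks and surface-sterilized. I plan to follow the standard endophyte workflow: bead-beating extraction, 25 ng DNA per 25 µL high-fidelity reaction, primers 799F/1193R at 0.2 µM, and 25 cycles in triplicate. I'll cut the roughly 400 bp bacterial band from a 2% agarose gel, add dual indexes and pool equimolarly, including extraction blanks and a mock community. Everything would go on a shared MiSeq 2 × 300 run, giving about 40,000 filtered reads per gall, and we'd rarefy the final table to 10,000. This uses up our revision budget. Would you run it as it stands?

Let's start with depth. At 10,000 reads, a family at 0.5% gives about 50, which is adequate provided the reads are bacterial. Agrobacterium may take a large share, but it belongs to the community we were asked about. The blanks will reveal reagent contaminants, and the mock will show gross amplification bias. Surface sterilization can leave some external DNA, though that is a modest concern for stem galls.

Most of our 25 ng will probably be tomato DNA, so we depend on excluding it. The mitochondrial product is typically much larger, and the gel cut removes it. A plastid product would run with the bacterial band, however, and even pale gall tissue contains plastids. We avoid it mainly because 799F mismatches plastid 16S at and near its 3′ end.

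Now, what does our polymerase do with those mismatches? A high-fidelity enzyme proofreads, and its exonuclease can trim a mismatched primer end and then extend it. We therefore risk removing the very discrimination we chose 799F for. The gel would look right, and neither the blanks nor a bacterial mock would warn us, since they contain no plastids. With 40,000 reads, any gall above 75% host falls below our 10,000 cutoff. We don't know that it would get that bad, but the mechanism is well established and we cannot afford a second run.

So I would not run it unchanged. We should use a non-proofreading hot-start Taq for the 799F/1193R step, since its extra errors matter little at family level, and keep the high-fidelity enzyme for indexing. Before committing all 48, we should Sanger sequence the excised band from a few galls per soil to confirm that plastid sequence does not dominate. I am confident the swap is worth its small cost, and with that check passed, we can sequence.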